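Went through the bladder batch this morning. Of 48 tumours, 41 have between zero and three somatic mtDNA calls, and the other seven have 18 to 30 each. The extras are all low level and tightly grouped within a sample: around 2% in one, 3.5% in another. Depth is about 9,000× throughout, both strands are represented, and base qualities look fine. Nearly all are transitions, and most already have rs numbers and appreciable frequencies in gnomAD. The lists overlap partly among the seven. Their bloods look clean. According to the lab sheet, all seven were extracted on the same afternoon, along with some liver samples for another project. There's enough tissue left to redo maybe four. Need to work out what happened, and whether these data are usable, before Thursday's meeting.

My best bet is contamination with another person's DNA during that extraction. Common polymorphisms at one fraction per sample look like a second haplotype, and liver is so rich in mtDNA that a trace would do it. Partial overlap could mean several donors. NUMTs are unlikely at this depth and wouldn't explain the single afternoon.

The quickest test is to run all 48 through Haplocheck, then compare the extras with the liver donors' genotypes and the other bladder patients'. In a real mixture, each patient's own homoplasmic variants should also dip to about 98% or 96.5% wherever the contaminant lacks them. I'll ask for any extraction blank, check whether the seven also shared a library prep, and warn the liver group.

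If that fits, the 41 are usable once they pass. For the seven, I can mask the contaminant's variants and keep calls well above its level, say over 10%, using that threshold across the cohort for any comparison that includes them. They stay out of low heteroplasmy analyses.

I'll hold the tissue until I know the source, since contamination at library prep would only need new libraries. Otherwise I'll re-extract the four that matter most, with fresh reagents and a blank. For Thursday, I'll present the 41, with the seven as a sensitivity analysis.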